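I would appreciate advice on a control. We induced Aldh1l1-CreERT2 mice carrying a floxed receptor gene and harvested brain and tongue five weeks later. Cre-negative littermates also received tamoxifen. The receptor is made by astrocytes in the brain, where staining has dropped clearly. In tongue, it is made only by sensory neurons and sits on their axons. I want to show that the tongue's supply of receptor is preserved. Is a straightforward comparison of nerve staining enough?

The usual approach is to predict unchanged nerve staining and compare genotypes, and its flaw appears when Schwann cells make the protein. Aldh1l1-CreERT2 can reach those cells in tongue and lower their contribution to the signal. Your receptor in tongue comes entirely from neurons, however. Deleting its gene in a Schwann cell that never expressed it removes no receptor, so the usual prediction holds and your comparison is appropriate.

Stain both groups in one batch and image them with identical settings. Outline axons with an independent marker such as PGP9.5, measure receptor intensity within that outline, and subtract background. Calculate one average for each mouse, then report the difference between Cre-positive and Cre-negative animals with its confidence interval. Expect similar values. The loss you already see in brain shows that induction worked.

If the interval excludes a loss large enough to matter, state that axonal receptor staining in tongue is preserved. That answers your question, and you do not need to breed a reporter cross to support it.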